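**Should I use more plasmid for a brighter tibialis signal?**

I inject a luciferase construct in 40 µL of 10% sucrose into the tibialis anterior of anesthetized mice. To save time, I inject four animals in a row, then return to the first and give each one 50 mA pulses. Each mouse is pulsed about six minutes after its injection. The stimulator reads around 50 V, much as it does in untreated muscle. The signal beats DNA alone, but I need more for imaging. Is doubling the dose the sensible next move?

Change the order of work first: inject one mouse and pulse it immediately, then start the next.

Sucrose helps by lowering conductance, G, which makes a constant-current source apply more voltage. Your readings give G = 50 mA/50 V = 1 mS with or without injection. The relative field, roughly G_baseline/G_pulse, is therefore about one.

Even a large bolus loses around 40% of its conductance drop in a minute and all of it by five, probably as ions enter and fluid disperses. A minute's wait can cost about half the expression. Late pulses still beat DNA alone, which makes the loss easy to miss, and extra plasmid will not restore the field.

Measure baseline, then arm the stimulator with about 100 V available before injecting. Ideally, mount the electrodes on the needle so they already sit in the bolus. Log the delay, voltage and delivered current. If I/V is not below baseline, check timing, placement and leakage.

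The evidence for these timings is limited, so compare conductance and expression at zero, one and five minutes in separate muscles on your rig.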